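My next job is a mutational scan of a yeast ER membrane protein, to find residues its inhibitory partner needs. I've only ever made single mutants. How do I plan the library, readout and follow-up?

Build the readout first, ideally one where escaping inhibition lets cells grow, because that also selects against dead protein. Put your gene on a CEN plasmid under its own promoter in a deletion or shutoff strain, with the inhibitor inducible. Use wild type and a null to tune conditions, plus a resistant mutant if one exists. If growth can't be coupled, sort on a fluorescent reporter, or use split-ubiquitin to score binding alone.

For the library, I'd order an oligo pool encoding every substitution in the likeliest region, in tiles of about 50 to 80 codons so that paired reads cover each. Include synonymous and stop variants as benchmarks. Error-prone PCR with gap repair is cheaper if you only want a few strong hits, while individual alanine mutants are simpler for one helix.

Keep at least 100 cells per variant at every step, including transformation. Grow two or three independent pools with and without inhibitor for five to ten generations, sequence before and after at a few hundred reads per variant, and compare enrichment. Pilot one tile first.

Then map hits onto a predicted structure and look for clusters. Remake 10 to 20 individually in fresh cells, and check abundance, ER localisation and uninhibited activity, since stabilised or hyperactive variants also escape. Finally, use co-IP in digitonin to separate lost binding from binding without inhibition.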